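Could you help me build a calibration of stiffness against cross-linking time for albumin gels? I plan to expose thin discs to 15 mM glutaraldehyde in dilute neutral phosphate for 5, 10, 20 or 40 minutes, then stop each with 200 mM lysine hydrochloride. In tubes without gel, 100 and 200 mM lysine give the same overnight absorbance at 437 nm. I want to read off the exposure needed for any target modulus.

It is customary to stop the clock when excess lysine goes in, but the hydrochloride adds salt, which can slow quenching and lengthen your true exposures. Overnight color cannot reveal this.

Before calibrating, follow 437 nm in gel-free mixtures containing 20–200 mM lysine, plus one containing 50 mM with 150 mM NaCl to test the salt effect. Divide by the shared high-dose overnight absorbance and adopt the fastest dose, possibly near 50 mM. Because color is indirect, confirm that the modulus holds steady after washing. Then calibrate with quench and wash times fixed.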